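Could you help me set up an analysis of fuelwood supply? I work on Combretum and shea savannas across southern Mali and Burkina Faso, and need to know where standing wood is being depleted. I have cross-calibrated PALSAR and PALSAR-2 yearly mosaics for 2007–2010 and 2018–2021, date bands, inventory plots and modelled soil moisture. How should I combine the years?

Give the years unequal weights, chosen from the change data. A path imaged on a wet day early on can masquerade as depletion, and equal weighting only softens it. Your moisture model may not fix this, probably partly because the provider's processing has altered the offsets.

1. At one hectare, in linear power, compute 100 × (late − early) / (early × years elapsed) for all 16 pairs.
2. Inside a window 240 km across track and 90 km along, group each pair's pixels by days between acquisitions.
3. Record each group's lower and upper quartiles, plus the proportion of pixels over 10 Mg C/ha that exceed the all-pair median change.
4. Mark groups beyond the window's 10th or 90th percentile on any measure.
5. Slide the window in thirds, removing areas from a pair when marked more than half the time.
6. Weight each year's backscatter and date by its remaining pairs, convert both composites to biomass, and divide their difference by the interval.

The benefit is unquantified, so check that seams weaken and known cutting sites still show.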